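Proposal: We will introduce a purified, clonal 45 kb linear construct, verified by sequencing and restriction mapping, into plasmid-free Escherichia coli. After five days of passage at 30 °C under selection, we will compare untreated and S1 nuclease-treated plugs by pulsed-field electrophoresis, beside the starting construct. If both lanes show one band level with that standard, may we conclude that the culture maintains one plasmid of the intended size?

Review: This inference rests on a single matching position, which can conceal a second species. In Raman spectroscopy, for example, an unexpected crystal form can share a band with amorphous drug and be mistaken for it. The equivalent on these gels is a similarly sized circular plasmid that waits in the well and joins the linear band after S1.

Such masking needs another plasmid to be present. Your host brings none, and you are supplying one defined molecule whose topology is already established.

The proposed reading is therefore sound. Run the gel as described and, if the bands align, report that the construct persists as a free plasmid of about 45 kb.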